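Under the microscope, the internalised receptor IL-10RB barely overlaps with the cell's autophagy compartments. Slow trafficking and degradation with bafilomycin, and substantial overlap appears, probably because each visit is normally brief. A picture counts what is present, however much is passing through.

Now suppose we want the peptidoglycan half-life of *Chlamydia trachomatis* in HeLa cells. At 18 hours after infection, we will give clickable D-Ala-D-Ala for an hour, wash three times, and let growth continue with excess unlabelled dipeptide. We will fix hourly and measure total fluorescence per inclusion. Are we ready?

We too are reading traffic from occupancy, and departures are invisible whenever arrivals replace them. Wall label is our receptor, and the arrivals come from probe retained after washing, even against the competitor. Total signal stays flat, each bacterium dims by division, and we wrongly declare the wall stable.

For the receptor we slowed the exit. Here continued incorporation hides rapid turnover, so we must shut the entrance. Confirm that the reversible MreB inhibitor MP265, at 125 µM, prevents labelling. Then chase with it beside vehicle, fixing at 0, 5, 15, 30, 45 and 60 minutes. Expect most label to go within half an hour. In spare wells, remove the drug after an hour, and look 30 and 60 minutes later for signal returning without new probe.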